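A phosphate on serine 108 steadies the drug pocket of AMPK, the cell's energy sensor. I read that the bacterially made enzyme adds this itself, unless a particular cysteine is replaced, possibly because oxidation there drives the reaction. The mutant then looks drug-resistant, though it still works. My note in the margin: one edit can remove two things, and I'd blame the one I knew about.

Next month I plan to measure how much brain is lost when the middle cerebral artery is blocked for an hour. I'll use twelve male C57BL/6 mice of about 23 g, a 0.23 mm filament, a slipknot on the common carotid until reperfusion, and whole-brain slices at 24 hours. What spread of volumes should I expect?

The slipknot is my edit, and I should ask what else relies on the vessel that it closes. The equivalent of the missing phosphate is posterior cerebral flow. No enzyme could tell me this, but about half of these mice lack that artery's basilar connection and depend on the carotid instead. So I may get two clusters: middle cerebral infarcts alone, and lesions about twice as big that include the hippocampus and thalamus. Averaging them would overstate what my target artery accounts for.

The enzyme can be phosphorylated afterwards, whereas loosening my knot won't revive dead tissue. I must keep the common carotid open throughout. I'll go in through the external carotid stump, tie off the pterygopalatine artery temporarily to curb collateral supply, and order 1.5 mm coatings so that the filament doesn't cover the posterior artery. Other groups report mixed results, so I'll verify a Doppler fall of more than 80% and score the posterior slices separately in every mouse.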